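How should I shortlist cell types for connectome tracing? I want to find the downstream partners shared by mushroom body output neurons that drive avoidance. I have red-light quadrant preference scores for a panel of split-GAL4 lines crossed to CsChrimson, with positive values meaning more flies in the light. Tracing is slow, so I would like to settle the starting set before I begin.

Most people would shortlist lines scoring below zero, but that can discard aversive types. Empty split-GAL4 flies carrying CsChrimson may approach red light, so a zero score can conceal avoidance.

Rerun the panel interleaved with the matching empty split-GAL4 cross, keeping effector, retinal, rearing and light identical. Conventional empty GAL4 can lack the attraction and cannot substitute. Subtract the control's mean score from each line's mean, and shortlist reliably negative differences after correcting for multiple comparisons. The offset is not widely documented, so use your own measurement, and confirm hits with independent drivers before tracing.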